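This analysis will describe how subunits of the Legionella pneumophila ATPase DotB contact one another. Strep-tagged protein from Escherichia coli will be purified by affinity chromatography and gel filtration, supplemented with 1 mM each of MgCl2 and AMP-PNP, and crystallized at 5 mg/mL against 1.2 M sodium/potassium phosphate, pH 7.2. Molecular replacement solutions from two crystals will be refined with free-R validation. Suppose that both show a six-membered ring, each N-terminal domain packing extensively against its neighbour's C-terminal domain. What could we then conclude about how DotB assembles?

Crystallography shows every contact in a lattice, including those that exist only because the protein has crystallized. Assembly interfaces are recognised by their large buried area and by repeating to form a closed particle, whereas packing contacts tend to be small and irregular. Molecular replacement supplies starting phases, but the subunit arrangement must fit the measured data, which free-R validation checks.

An extensive contact repeated six times around a closed ring, in both crystals, is very unlikely to be a packing accident. The 1.2 M phosphate may displace AMP-PNP and influence hinge angles, but it would hardly create this interface, which is also the arrangement characteristic of the related PilT and VirB11 ATPases.

We would therefore conclude that DotB forms a homohexameric ring, held together head to tail by each N-terminal domain binding the next subunit's C-terminal domain, and that it needs no other Dot/Icm protein to do so. We will report buried areas and contacting residues for each interface. The structure describes the finished ring without establishing the order in which subunits join.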